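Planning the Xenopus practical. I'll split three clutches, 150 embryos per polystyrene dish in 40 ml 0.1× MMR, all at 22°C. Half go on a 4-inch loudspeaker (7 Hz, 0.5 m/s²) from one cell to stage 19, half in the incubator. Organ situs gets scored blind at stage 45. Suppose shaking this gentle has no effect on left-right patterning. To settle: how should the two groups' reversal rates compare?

If the shaking itself does nothing, I need to ask what else differs between a dish on a loudspeaker and one in the incubator. Splitting each clutch shares out egg quality and background reversal rates, and the density and medium are matched.

My first thought is that a loudspeaker is also a magnet and a coil, so the embryos sit in a static field plus a weak alternating one. Could that disturb laterality? At 7 Hz, an acceleration of 0.5 m/s² means a displacement of only about a quarter of a millimetre, which needs little current. As a rough estimate, I'd expect a static field of a few millitesla at most at the dish, and an alternating field in the microtesla to tens of microtesla range. At such a low frequency, that induces electric fields of only microvolts to tens of microvolts per metre, many orders of magnitude below the embryo's own. Magnetic reorientation of cleavage takes fields of the order of teslas. I don't see a credible route to extra reversals here.

I also wonder about heat, since the coil dissipates power and one group is outside the incubator. It would probably take several degrees of sustained warming to stress the embryos appreciably. A coil driven this lightly should barely warm 40 ml of medium, and both groups are held at 22°C, comfortably within the normal range. A thermometer in a spare dish on the speaker would confirm that.

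So I expect the two groups to have about the same low reversal rate, roughly zero to a few percent at stage 45. They may differ by a few embryos through chance, and clutches may differ from one another, but there should be no consistent excess on the loudspeaker. The comparison is sound as planned.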